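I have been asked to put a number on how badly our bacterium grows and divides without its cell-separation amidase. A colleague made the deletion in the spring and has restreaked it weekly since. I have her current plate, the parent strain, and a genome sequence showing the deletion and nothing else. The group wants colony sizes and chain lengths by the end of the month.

Those weekly restreaks matter. Such a mutant can shed much of its slow growth and chaining in about five passages while its sequence stays clean, so her plate could understate the damage. I need the earliest frozen isolates, or else several new deletions, frozen at once. I'll measure them immediately, passage them and the parent as often as her culture (five times at minimum), and compare early and late stocks side by side. If they differ, I'll report both with passage numbers, taking the earliest as my best estimate. Evidence for this recovery comes from one species, so the comparison tests ours.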